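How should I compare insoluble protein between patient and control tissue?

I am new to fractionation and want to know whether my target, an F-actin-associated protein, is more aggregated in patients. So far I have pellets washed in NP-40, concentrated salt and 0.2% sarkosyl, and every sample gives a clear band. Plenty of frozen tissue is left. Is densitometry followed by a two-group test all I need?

Probe those pellets for actin first. It usually survives that treatment, so your bands may mostly represent normally bound target. A drop in that pool can hide a rise in aggregates and reverse your conclusion.

Make a stringent fraction from the remaining tissue. Work at 0–4 °C in 50 mM HEPES, pH 7.5, always keeping the pellet.

1. Lyse a 10% homogenate with 0.5% Triton X-100. Centrifuge for 20 minutes at 20,000 × g, resuspend and repeat.
2. Give it two washes in 1.6 M sucrose containing 0.5% Triton. From this step onward, spin for 45 minutes at 130,000 × g.
3. Leave it for 16 hours in 1 M NaCl, 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride. Spin and wash again, omitting DNase.
4. Give it two washes in 0.5% sarkosyl.
5. Dissolve what remains in 8 M urea with 1% SDS.

Above all, pilot this until actin is undetectable and a known aggregate is retained. Residual actin calls for stronger washes, and a lost aggregate calls for gentler ones. Recovering the aggregate is insufficient by itself, because mild preparations do that too.

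For each sample, blot the homogenate and both pellets. If the stringent bands are too weak for densitometry, have them scored blind as present or absent and compare proportions. Next, ask whether positive samples have weaker mild-pellet bands, for instance by point-biserial correlation, preferably within patients and controls separately as well. A negative relationship with steady totals is consistent with functional protein moving into aggregates, without proving it.

The evidence for reversal is narrow, and actin binding is an inferred explanation, so let your paired blots show whether it applies. Simply increasing sarkosyl may not replace the full procedure. Harsh washing also sacrifices some true aggregates, so targets with no normal insoluble pool may be better served by mild extraction.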